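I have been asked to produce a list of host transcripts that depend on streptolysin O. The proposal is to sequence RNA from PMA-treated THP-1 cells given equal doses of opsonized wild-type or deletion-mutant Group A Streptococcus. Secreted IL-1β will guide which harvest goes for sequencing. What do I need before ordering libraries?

A rushed list could mistake responses to bacterial burden for responses to the protein. THP-1 macrophages engulf at least one such mutant in excess, and opsonization boosts its entry while narrowing its IL-1β shortfall. Similar cytokine readings therefore won't certify comparable infections.

I need intracellular colony counts and IL-1β for each strain, opsonized and unopsonized. Since release can be independent of entry, I'll blame uptake only if matched loads or a confirmed block in both strains supports it. I'll hold the libraries until I have counts, and add load-matched samples if they differ.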